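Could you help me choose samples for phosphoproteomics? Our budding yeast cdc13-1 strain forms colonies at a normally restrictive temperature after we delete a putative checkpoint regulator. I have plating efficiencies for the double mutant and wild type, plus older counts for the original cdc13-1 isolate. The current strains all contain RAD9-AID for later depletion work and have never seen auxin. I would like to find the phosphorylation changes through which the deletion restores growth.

Colony counts like yours arise from every change in a strain acting together, including RAD9-AID. An uninduced degron sometimes removes around nine tenths of a protein, even where TIR1 is absent. Unstressed yeast would hardly miss Rad9, whereas cdc13-1 cells could escape arrest. You might therefore spend your budget mapping Rad9 shortage, and tagging every sample would not prevent that.

1. Before booking the instrument, compare Rad9 in tagged and untagged cultures at matched temperature and cell cycle stage. Omit auxin and use an anti-Rad9 antibody.
2. Plate independent cultures of wild type, each single mutant and the double, with both versions of RAD9. Prioritize tagged cdc13-1 and the untagged double.
3. Calculate double-mutant plating efficiency minus cdc13-1 plating efficiency separately for each version.

Let those results select your samples. If the deletion rescues untagged cells, profile the untagged set. If the tag rescues alone, or both changes are needed, include both backgrounds and test whether restoring normal Rad9 levels reverses the rescue. Many tags cause no trouble, so if abundance and phenotypes agree, your existing strains will do.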